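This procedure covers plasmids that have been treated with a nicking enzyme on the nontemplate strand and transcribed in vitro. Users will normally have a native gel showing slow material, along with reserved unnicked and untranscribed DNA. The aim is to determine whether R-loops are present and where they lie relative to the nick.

Do not require RNase H to suppress S1 cleavage. A self-paired flap can keep the template exposed after RNA removal, making cleavage rise.

1. Model folding of the displaced DNA, because weakly folded flaps may simply reanneal.
2. Ensure almost complete nicking and linearize asymmetrically, so that the products resolve.
3. Set S1 to barely cleave the nicked, untranscribed stock, limiting background from the nick itself.
4. Cross nicking and transcription with four treatments (neither enzyme, either alone, both) to identify what breakage requires.
5. **Deliver RNase H and S1 simultaneously**, since gaps may be brief. Compare any sequential digests against this at several delays.
6. Score a native gel for a discrete upstream fragment ending at the nick. Expect a downstream smear at total length minus that fragment minus roughly 100–200 bp, because S1 destroys the gap. Much DNA should stay intact.
7. Establish hybrid removal by loss of the S9.6 supershift, since DNA structure can persist without RNA.

These expectations derive from one sequence, so repeat every control for each new construct.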